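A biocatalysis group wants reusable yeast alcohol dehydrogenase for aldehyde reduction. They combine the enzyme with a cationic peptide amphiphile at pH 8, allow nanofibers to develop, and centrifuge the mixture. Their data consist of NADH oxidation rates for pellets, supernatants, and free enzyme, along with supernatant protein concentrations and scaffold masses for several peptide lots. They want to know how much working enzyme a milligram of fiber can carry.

Let E be the enzyme mass added, s its free specific activity, b the fraction captured, and f the fraction of normal activity retained after capture. Pellet activity is then A = E × s × b × f.

Supernatant protein tells us b. However, f reflects everything the enzyme has encountered, including the free monomer present during fiber growth. If monomer inhibits, A can be small despite perfect capture on harmless fibers. A lot that partly assembled during storage would supply less monomer and appear to be a better carrier.

Since finished surfaces can bind enzyme, we can keep b high while protecting f by removing monomer before the enzyme arrives. This gives the procedure.

1. Test the premise, which rests on RubisCO and a few related peptides and may not extend to this dehydrogenase. Measure rates without peptide and with equal concentrations of fresh monomer or isolated fibers. Image discrepant lots by electron microscopy. Harmless monomer would permit the existing recipe.
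2. Confirm that fiber and enzyme have opposite charges, although this does not guarantee binding.
3. Prepare 2.5–5 mM peptide in compatible, enzyme-free buffer. Sonicate briefly and allow three days at room temperature.
4. Centrifuge near 400,000 g for one hour at 4 °C, discard the liquid, and resuspend in fresh buffer.
5. Introduce enzyme for 16–20 hours at 4 °C, then sediment and resuspend again.
6. Vary E at a fixed scaffold concentration, starting near 0.8 mg/mL. Try 1 mg/mL serum albumin at low loads.

Recovery is A divided by the total activity of a matched free control. For scaffold mass m, active loading is A/(s × m), the quantity sought.

Low recovery with neither protein nor activity in the supernatant points to inhibition, blocked active sites, or precipitation. Material that pellets in five minutes at 8,000 g suggests the last. Finally, verify that activity withstands washes of up to 300 mM salt, and repeat with independent lots.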